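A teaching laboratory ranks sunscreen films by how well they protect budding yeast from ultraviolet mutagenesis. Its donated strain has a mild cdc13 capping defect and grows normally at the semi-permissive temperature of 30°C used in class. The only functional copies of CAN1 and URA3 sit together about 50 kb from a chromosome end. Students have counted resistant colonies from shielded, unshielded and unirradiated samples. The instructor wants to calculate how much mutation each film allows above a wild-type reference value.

**1. Does healthy growth justify using the wild-type baseline?**

No. While most cells divide normally, a subset can carry hypermutable single-stranded DNA extending more than 70 kb inward. Expect a spontaneous rate around four times higher at these reporters. The class would wrongly blame that excess on light passing through the films.

**2. How should the baseline be measured?**

Grow at least twelve unirradiated cultures each of the mutant and a matched wild type at 30°C, then select at 23°C. Obtain each rate μ from μ = f/ln(Nμ), where f is mutant frequency and N is final cell number. Compare medians with 95% confidence intervals. Repeat with CAN1 beyond 90 kb, where the excess should vanish. That check matters because the expected distances rest on a single allele and arm.

**3. What would show that exposed single strands are responsible?**

Removing REV3 should abolish the excess. Ultraviolet light at about 45 J/m² should produce can1 ura3 double mutants specifically in the capping mutant, with changes at pyrimidines of the unresected strand.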